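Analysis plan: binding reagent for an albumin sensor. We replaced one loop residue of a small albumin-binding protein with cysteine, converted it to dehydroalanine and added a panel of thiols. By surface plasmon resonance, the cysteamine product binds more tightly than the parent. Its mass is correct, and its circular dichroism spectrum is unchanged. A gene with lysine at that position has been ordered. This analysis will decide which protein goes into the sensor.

The improved affinity will be assigned only to the chemically made protein. We will assume that lysine loses the gain and may bind less well than the parent. Although the side chains are similar, thiol addition produces both D and L residues, whereas translation produces only L. The reactions might also rearrange the loop. Our mass and spectral data exclude neither possibility. Evidence on how often such gains fail to transfer is thin, so we will measure transfer directly.

The primary analysis will compare four proteins on one chip over the same dilution series: parent, adduct, lysine variant and lysine variant taken through both chemical steps. We will fit a dissociation constant for each. Comparing the two lysine samples will show whether treatment alone improves binding.

Supporting checks will confirm that treatment leaves the parent's mass unchanged and test cysteamine at adjacent positions for a general charge effect.

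We will adopt lysine only if it matches the adduct's concentration response and binding kinetics. Otherwise, we will keep modifying the cysteine precursor and measure binding for every batch.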